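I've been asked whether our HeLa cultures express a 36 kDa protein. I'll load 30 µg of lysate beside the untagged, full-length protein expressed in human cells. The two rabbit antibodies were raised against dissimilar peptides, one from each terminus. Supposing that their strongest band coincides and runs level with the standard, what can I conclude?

Secondary antibody binding to immunoglobulin in the sample is the usual worry, but HeLa cells make none.

More interesting is that I'd be relying on agreement, which means little when one fault can produce every result. Ancestral protein reconstructions built from one sparse alignment can all misdate a mutation, because they all lack the same relatives.

On blots, that trap needs a common recognition site. Overlapping antibodies can probably share a bright off-target, and a tag-slowed standard can seem to confirm it while the real protein sits faintly below.

My peptides are unrelated, though, so an impostor would need two separate cross-reactions. It would also have to match a standard with no tag to displace it. I'll run the blot as planned and, given that result, report that the cells very probably express the protein.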